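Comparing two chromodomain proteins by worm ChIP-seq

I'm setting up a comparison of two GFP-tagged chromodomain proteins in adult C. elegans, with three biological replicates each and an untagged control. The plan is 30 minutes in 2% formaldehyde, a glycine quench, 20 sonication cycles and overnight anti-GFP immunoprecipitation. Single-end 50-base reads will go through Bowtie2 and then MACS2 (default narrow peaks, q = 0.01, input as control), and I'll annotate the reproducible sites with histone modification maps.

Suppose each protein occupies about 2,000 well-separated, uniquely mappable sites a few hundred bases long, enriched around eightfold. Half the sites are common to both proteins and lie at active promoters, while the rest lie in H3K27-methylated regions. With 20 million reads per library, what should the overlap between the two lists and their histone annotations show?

Let's follow a bound site from the worm to your peak list. It first has to be crosslinked, and although the cuticle slows formaldehyde entry, poorly fixed protein mostly costs you yield. At sonication, compact H3K27-methylated chromatin could stay in long fragments and be lost with the pellet or during library preparation, which would favor the shared promoters and inflate the overlap. However, input from the same cleared lysate shares much of that loss, and eightfold enrichment leaves a wide margin.

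During immunoprecipitation, highly active promoters can come down nonspecifically, which input does not fully correct. Hundreds of such peaks could noticeably raise the apparent sharing. Your untagged control should reveal bead and antibody background, so call it against input too and flag its peaks. It cannot reveal stickiness of GFP itself, but in your scenario the shared sites are truly occupied, so background would only add extras.

After sequencing, some reads go to bacterial DNA, mitochondria, repeats and duplicates. Even if only half of the 20 million remain, a 100 Mb genome gives roughly 30 background reads per 300 bases, against about 240 at a site. Losing severalfold more in compact chromatin would still leave most sites detectable at q = 0.01.

Finally, narrow-peak calling could chop an extended chromodomain-bound region into artificial sites. That needs occupancy spread over kilobases, whereas yours are short and well separated. The surrounding H3K27 methylation can be broad without the binding being broad, so the default suits these sites.

You should recover close to 2,000 reproducible peaks per protein, with about 1,000 shared. That is half of each list, or a third of the roughly 3,000 sites in the union. The shared peaks should carry active promoter marks such as H3K4me3 and H3K27ac, while each protein's roughly 1,000 specific peaks should fall in H3K27-methylated regions.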